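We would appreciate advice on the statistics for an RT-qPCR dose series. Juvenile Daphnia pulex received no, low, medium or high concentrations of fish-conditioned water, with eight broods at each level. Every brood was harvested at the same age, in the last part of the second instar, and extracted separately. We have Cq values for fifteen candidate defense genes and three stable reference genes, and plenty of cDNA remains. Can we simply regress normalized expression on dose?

Daphnia broods of one age and instar can sit in different molt sub-stages, with expression differences larger than those a predator cue produces. If stronger doses contain more stragglers, your regression could draw a convincing dose response from timing alone.

Use the spare cDNA to measure kkv and nvd1, which both increase as molting approaches. For each, calculate mean reference Cq minus marker Cq. Plot one marker against the other, look for low, intermediate and high groups, and count the broods from each dose in them. Estimate dose effects only within groups where the compared doses have replicates, listing any broods set aside. With no grouping, keep them all.

Then take the first principal component of those two values as phase. For every candidate, compare linear models `~ phase + dose` and `~ phase`, and show the slope alongside the unadjusted one. Doses whose phase values never overlap cannot be disentangled from development.

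Staging by qPCR has not been validated, so check the markers on a short series of untreated broods spanning a molt. Also plot phase against dose, because adjustment would hide a real delay.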